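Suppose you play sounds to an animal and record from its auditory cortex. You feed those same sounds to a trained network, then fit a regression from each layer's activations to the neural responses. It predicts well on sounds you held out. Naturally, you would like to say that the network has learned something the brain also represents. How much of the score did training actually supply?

To answer, you subtract the score of an untrained network, so everything rests on how you make that network. Build the architecture afresh with its default initialization. Use several seeds, keep the fixed preprocessing, and leave behind all trained weights and normalization statistics.

Why not just shuffle the weights you have? Default weights usually form small, full-rank matrices that let most of the input through, so your regression can still use it. Trained weights tend to be larger, and rearranging them can destroy that information. Saturation is the suspected reason. The control's score sinks, and training collects credit for the drop. Direct evidence on the size of this penalty is limited, so run both controls if you want to know it for your stimuli.

Then test your control. Fit the same regression, with the same lags, to whatever the network receives as input. The early untrained layers should land close to that score. If they land far below it, inspect them before going further. Once they pass, report trained minus re-initialized, next to a good spectrogram baseline.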